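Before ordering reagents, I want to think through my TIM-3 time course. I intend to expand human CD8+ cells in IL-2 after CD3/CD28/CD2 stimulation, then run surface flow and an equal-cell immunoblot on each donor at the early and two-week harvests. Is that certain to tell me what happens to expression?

It will show whether surface staining tracks total protein, which flow alone cannot. I should expect falling surface signal alongside rising TIM-3 per actin. The deciding number is total per cell: if it holds or rises, flow isn't following expression, and if it also falls, the rise came from normalization.

Pairing won't necessarily explain the entire gap, since the assays differ in antibody and protein state, besides late cells keeping proportionally more inside. My question is about direction, though, so I'll run both and report each separately.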